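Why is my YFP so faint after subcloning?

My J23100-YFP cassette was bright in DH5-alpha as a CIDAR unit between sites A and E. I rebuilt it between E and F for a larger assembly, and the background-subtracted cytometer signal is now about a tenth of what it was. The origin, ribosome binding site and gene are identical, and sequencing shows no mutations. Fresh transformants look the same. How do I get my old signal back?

Readings like these arise when RNA polymerase meets different DNA just upstream of the -35 box. J23100 is so short that your four-base fusion scar sits there, and E suits it much less than A. The easiest fix is returning to A. If you need E, don't trust a spacer designed to be inert, as those give unpredictable expression. Insert 36 random bases between scar E and the promoter, measure roughly two 96-well plates of clones, and pick those matching your original construct. Retest and sequence them, then confirm brightness in the full assembly.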